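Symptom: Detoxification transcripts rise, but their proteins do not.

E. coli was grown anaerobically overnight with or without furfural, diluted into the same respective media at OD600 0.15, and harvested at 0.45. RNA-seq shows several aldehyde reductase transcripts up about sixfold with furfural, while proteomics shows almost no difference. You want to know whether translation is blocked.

First check whether the control inherited these enzymes, since a third of the harvested biomass came from the inoculum. Untreated overnights can accumulate acetaldehyde and induce the same genes, while treated overnights clear furfural and relax. The control's head start then hides real induction. Neither matched media nor an absent RpoS signature excludes this.

Measure the reductases in each inoculum separately, then repeat with precultures kept exponential for about eight doublings. Evidence for this explanation is circumstantial, so check whether protein ratios approach mRNA ratios. Meanwhile, report transcript induction without a detectable protein difference after 1.6 doublings, possibly from carryover.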